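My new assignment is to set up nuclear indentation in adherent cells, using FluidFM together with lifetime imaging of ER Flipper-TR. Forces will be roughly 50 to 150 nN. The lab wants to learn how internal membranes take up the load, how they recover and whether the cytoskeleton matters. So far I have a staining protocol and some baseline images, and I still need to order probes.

The probe order matters most. It would be natural to treat retraction as unloading, but with pyramids I should expect lifetime to climb during indentation and climb again after withdrawal. Slow recovery cannot produce an increase, so withdrawal probably adds stress. Membrane dragging on the tip is an untested explanation, and antifouling coating does not prevent the rise.

I will order sharpened cylinders with a 1 µm aperture and 50° bevel. After these withdraw, lifetime stays level or falls slightly. They load the contact site more and the ER less, and can reveal actin effects that pyramids hide. Any pyramid work will need a cylinder comparison of similar stiffness.

Next comes a force series, approaching at 1 µm/s. I expect puncture around 10–50 nN with cylinders, possibly with a dip in envelope lifetime, and around 50–100 nN with pyramids, possibly without one. I will count 150 nN as penetrating.

Keeping hold duration and retraction speed constant, I will image before contact, throughout the hold, immediately after withdrawal and about five minutes later. Frames of 18–40 seconds should catch the rise.

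I will analyze envelope, ER and contact site separately, since the envelope alone looks similar under both shapes during indentation. For each image, I will fit a two-exponential reconvolution, fix the short component and report the long one.

Each cell and region then yields two differences. Loading is indented lifetime minus baseline. Withdrawal is the first retracted lifetime minus the last in contact. A positive withdrawal value must not be fitted as passive relaxation. Before trusting it, I need it to exceed both drift in untouched cells and creep in cells held indented for the same total time. Even then, the dye reports lipid packing and cannot prove a mechanical cause.

These expectations rest on few cells from one human line and one setup, and may fail for shallow indentation, spheres or other cell types. I will measure size and duration in a pilot.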